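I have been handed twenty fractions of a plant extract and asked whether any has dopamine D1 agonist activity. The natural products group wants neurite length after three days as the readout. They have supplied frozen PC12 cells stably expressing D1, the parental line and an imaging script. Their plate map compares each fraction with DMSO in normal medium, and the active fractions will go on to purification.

My concern is those DMSO wells. PC12 cells release dopamine, and with D1 installed they sprout unprompted, even after selection. A modestly active fraction could disappear into that background.

I'll therefore expand and plate the cells in 10 µM haloperidol, which blocks D1 at that dose. The following day I'll rinse thoroughly, since leftover blocker would mask hits. Fractions and DMSO then go on in 10 µM reserpine, which stays for all 72 hours to deplete vesicular dopamine. Rinsing alone would let the sprouting return. Each score will be neurite length per cell with fraction plus reserpine, minus that with DMSO plus reserpine.

First I need a pilot to settle the rinses and any reserpine pretreatment. I want healthy cells with few processes that still respond to 10 µM SKF81297, so I know they aren't merely poisoned. The doses come from one line, and dopamine's role is inferred from drug effects. I'll check that my untreated D1 cells have more neurites than the parentals, and that reserpine and 10 µM SCH-23390 each suppress the excess.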